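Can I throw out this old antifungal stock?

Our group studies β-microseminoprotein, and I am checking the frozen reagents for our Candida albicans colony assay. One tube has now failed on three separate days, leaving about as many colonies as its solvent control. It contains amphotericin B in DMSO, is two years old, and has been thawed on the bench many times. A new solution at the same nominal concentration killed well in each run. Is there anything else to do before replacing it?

Go ahead and replace it. Your comparison answers the question.

There is a reason to hesitate over some tubes in a freezer like yours. Stored β-microseminoprotein peptides can look dead while still usable, probably because they have bound trace calcium. Those deserve a retest with equimolar EDTA, scored against EDTA alone, before anyone discards them.

Your tube, however, holds amphotericin B. It is a polyene that acts on membrane ergosterol, so there is no calcium-binding peptide in it to unmask. It also degrades with light and oxidation, which fits its history. A chelator cannot reverse that damage and could confuse matters by inhibiting the yeast itself.

For your records, calculate percent killing for both solutions as 100 × (1 − drug colonies / solvent-control colonies). Confirm that the final DMSO concentration was matched and that the control plates were countable. Repeated failure beside a working fresh solution is sufficient grounds for disposal through your chemical waste route. Freeze the replacement in single-use aliquots, protected from light.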